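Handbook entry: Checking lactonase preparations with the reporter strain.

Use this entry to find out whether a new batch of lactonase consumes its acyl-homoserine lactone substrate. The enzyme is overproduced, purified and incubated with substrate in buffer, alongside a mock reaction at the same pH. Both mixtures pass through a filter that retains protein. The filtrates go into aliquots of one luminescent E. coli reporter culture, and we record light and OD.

Below saturation, reporter output follows the amount of inducer, provided the cells are otherwise alike. That condition can fail when reporter cells themselves overproduce an enzyme that consumes a drug's target. Output may then halve nonspecifically despite normal growth, and target dependence needs a shift in half-maximal dose that control drugs lack. Here the enzyme never reaches the cells, so use the ordinary comparison.

1. Run substrate standards and a blank, because light is not necessarily proportional to concentration.

2. Dilute both filtrates equally until the mock falls on the rising part of the standard curve, since saturation hides losses.

3. Read all wells together and divide light by OD to allow for cell density.

4. Convert readings to concentrations and calculate the fraction consumed as 1 − treated/mock. The mock accounts for spontaneous hydrolysis and filter losses.

5. Accept a reproducible decrease as enzyme activity. Experience with reporters differs among labs, so check that your standards and replicate reactions agree before releasing the batch.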